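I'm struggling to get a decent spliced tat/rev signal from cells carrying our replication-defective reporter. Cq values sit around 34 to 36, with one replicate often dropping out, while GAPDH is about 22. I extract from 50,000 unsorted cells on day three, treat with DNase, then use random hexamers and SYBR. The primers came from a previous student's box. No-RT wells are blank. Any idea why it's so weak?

My best bet is too little template. Only some of your 50,000 cells carry the reporter, and a Cq of 34 to 36 usually means a handful of copies per well, where dropouts are expected. GAPDH at 22 also suggests modest input.

Before repeating, though, align those primers against your actual vector. Many reporters lack tat, rev or the relevant splice sites, and primers designed for another strain may mismatch. They should detect the junction between the two coding exons. If you can't establish what they are, order a published pair that matches. Check your melt curves and run the product on a gel too, since blank no-RT wells don't prove it's the right amplicon.

Then extract 500,000 to a million cells, elute in a small volume, and reverse transcribe 500 ng to 1 µg, keeping cDNA to about a tenth of the qPCR volume. Measure the percentage of reporter-positive cells that day.

Include untransduced cells and a cDNA dilution series from 293T cells transfected with the reporter plasmid alone. If that positive control is also weak, suspect the primers or construct. If it amplifies early with 90 to 110% efficiency, your samples contain little transcript. In that case, sort reporter-positive cells or use gene-specific RT priming with a probe assay, keeping digital PCR as the fallback.

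A constitutive promoter cassette in env, between the tat/rev coding exons, can also deplete these transcripts and inflate latency. This may not hold in every vector, so if yours has one, transfect it alongside its cassette-free parent and compare tat/rev normalized to gag. If yours is much lower, move the cassette downstream of the second coding exons, even at the cost of Nef.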